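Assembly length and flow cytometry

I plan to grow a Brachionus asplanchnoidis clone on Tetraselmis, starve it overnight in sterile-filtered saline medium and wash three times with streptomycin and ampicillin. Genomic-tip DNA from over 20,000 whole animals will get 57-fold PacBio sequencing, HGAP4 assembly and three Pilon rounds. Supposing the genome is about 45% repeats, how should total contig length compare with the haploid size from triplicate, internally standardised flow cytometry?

Flow cytometry measures all the DNA in a nucleus, whereas an assembler separates repeat copies only when reads span them or distinguish between them. Long, nearly identical arrays collapse or drop out even at 57-fold PacBio coverage, and Pilon corrects local errors without restoring them.

Bacterial or algal DNA could push the total the other way, but starvation clears most gut contents and washing removes most external cells. A surviving bacterium would add only a few megabases to a genome of a few hundred, and traces of Tetraselmis would have too little coverage to assemble appreciably. That is small beside the roughly 100 Mb or more of repeats at stake.

Expect total contig length to fall below the haploid flow cytometry size, though well above the 55% that losing every repeat would leave. A shortfall of 10 to 25% is a rough guess, depending on how much repeat lies in long tandem arrays. Collapsed regions should show excess depth when you map the reads back.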